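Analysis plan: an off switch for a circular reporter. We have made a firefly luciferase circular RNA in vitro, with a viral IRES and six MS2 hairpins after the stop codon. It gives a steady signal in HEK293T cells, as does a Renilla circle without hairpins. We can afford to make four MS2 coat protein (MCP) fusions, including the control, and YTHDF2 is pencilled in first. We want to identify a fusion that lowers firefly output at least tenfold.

The primary candidates will be CNOT7 and DCP1A, with YTHDF2 as a comparator and Flag-MCP as the neutral control. Excluding deadenylation and decapping factors because circles lack ends would discard very strong repressors. Either can remove about nine tenths of a synthetic circle's output, whereas YTHDF2 may remove less than half. That gap is approximate, because the YTHDF2 estimate applies to plasmid-derived circles. Catalysis is a poor guide, since inactive CNOT7 still represses and the decapping enzyme DCP2 cannot be counted on to do so.

We will seed 20,000 cells per well in 96-well plates. The next day, each well will receive 100 ng of capped, tailed effector mRNA, firefly circle and Renilla circle at 6:1:1. Both circles will be RNase R-treated and checked by electrophoresis.

At 48 hours, remaining output will be calculated as firefly/Renilla with effector divided by firefly/Renilla with Flag-MCP. The evidence is narrow, so each fusion must reach 0.1 or less here, leave raw Renilla steady and spare a hairpin-free firefly circle. Any claim of degradation will require junction-spanning RT-qPCR.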